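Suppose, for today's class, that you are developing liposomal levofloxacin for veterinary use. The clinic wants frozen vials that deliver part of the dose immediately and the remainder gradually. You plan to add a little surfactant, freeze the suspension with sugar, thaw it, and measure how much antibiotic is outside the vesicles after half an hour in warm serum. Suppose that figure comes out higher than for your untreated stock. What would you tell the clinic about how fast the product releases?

A hasty report would say that the vesicles now release faster, when they might actually have slowed down. Your figure includes everything that escaped before the assay started.

We know this from ciprofloxacin in 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes, in vitro. There, one freeze-thaw with sucrose roughly halves early release of the encapsulated drug, and adding polysorbate 20 or Brij 30 first mainly produces a burst of free drug. You have a different antibiotic, so you need a test freeze to see whether it behaves likewise.

Borrow the ciprofloxacin recipe as your starting point. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose at pH 6.0, making sure you have about four parts sucrose to one of lipid by weight. At two to one, the ciprofloxacin samples cloud soon after thawing. Mix in 0.05–0.1% polysorbate 20, which in that system frees about a tenth to a fifth of the drug, and wait thirty minutes. Don't grab just any detergent. Experience at the bench is that polysorbate 80, among several others, leaves clumped lipid even with sucrose present.

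Freeze 1 mL portions in liquid nitrogen. Keep one control unfrozen, and freeze another without surfactant, so that you can tell what each treatment contributes. Thaw at room temperature, vortex, and look for deposits or cloudiness immediately and thirty minutes later. Work promptly, because with ciprofloxacin, crystals can appear outside the vesicles within a day.

Now comes the part that decides your answer. Put the thawed sample in 50% serum at 37°C and measure percent free drug at zero and thirty minutes, calling these R0 and R30. A reading taken before freezing would miss most of the burst. Calculate 100 × (R30 − R0)/(100 − R0), the percentage of initially trapped drug that came out. Give the clinic R0 as the immediate dose, and base any claim about speed on how that calculated percentage compares with your controls.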